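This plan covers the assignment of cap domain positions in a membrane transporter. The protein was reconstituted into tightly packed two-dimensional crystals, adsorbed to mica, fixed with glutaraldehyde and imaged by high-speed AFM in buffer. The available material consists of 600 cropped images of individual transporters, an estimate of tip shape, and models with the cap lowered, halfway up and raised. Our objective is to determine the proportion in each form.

Assignment will use ordinary correlation with static simulated images. That choice depends on whether a molecule holds its pose while the tip crosses it. Tethered or loosely adsorbed particles slide and rock between scan lines, producing uneven edges that can outweigh the informative domain. Such data warrant a classifier and denoiser trained on line-distorted simulations. Our transporters are held in a fixed, adsorbed crystal, so that motion is absent and days of network training are unnecessary.

1. We will render each model at the experimental pixel size with the estimated tip.
2. We will search positions and the orientations compatible with the lattice, computing the correlation between each template and each crop.
3. Each transporter will receive the label of its highest-scoring model.
4. We will run the same procedure on independent simulated images with realistic height noise, combining any forms it cannot separate.
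5. We will inspect residuals around the cap for shapes that our models miss.

Proportions will be reported with their variation among crystal patches, as properties of the fixed preparation.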